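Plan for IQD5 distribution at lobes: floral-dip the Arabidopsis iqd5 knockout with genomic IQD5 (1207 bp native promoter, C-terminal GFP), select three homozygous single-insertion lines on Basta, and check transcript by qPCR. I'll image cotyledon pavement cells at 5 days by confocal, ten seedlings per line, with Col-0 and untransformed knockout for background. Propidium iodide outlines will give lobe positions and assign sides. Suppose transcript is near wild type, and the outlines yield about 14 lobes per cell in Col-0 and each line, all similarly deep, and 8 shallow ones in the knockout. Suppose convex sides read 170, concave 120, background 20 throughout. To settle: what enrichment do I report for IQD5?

Let's start with whether the protein we're imaging works. A C-terminal GFP could interfere with IQD5, leaving us mapping an inactive fusion. If that were a serious problem, our lines should resemble the knockout, with about 8 shallow lobes, or fall somewhere short of wild type. Instead, all three make about 14 lobes of normal depth, and the fusion is their only source of IQD5. With the native promoter and near-normal transcript, it is also unlikely that a large excess of weakly active protein is masking a defect. The tag therefore leaves IQD5 functional in the very cells and process we're measuring.

Next we look at the optics. The convex and concave sides of a wall belong to neighbouring cells, and their cortices lie close together, so some light from each will spill into the other. Propidium iodide gives us an independent wall position for assigning sides, and roughly symmetrical blur pulls the two readings together. It could make our contrast somewhat conservative, but it wouldn't create a consistent convex bias. The non-GFP controls read 20 throughout, so wall autofluorescence or dye bleed-through doesn't explain the difference either.

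Now we do the arithmetic. Background adds to both readings, so we subtract it before dividing. The convex side is 170 minus 20, or 150, and the concave side is 120 minus 20, or 100. That gives us 1.5, whereas the raw ratio would understate it at 1.42.

We report a 1.5-fold enrichment of IQD5-GFP on the convex side relative to the concave side, or 50% more background-corrected fluorescence, in 5-day cotyledon pavement cells. Alongside it, we show the rescue of lobe number and depth in all three lines, which supports reading this as the distribution of functional IQD5.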